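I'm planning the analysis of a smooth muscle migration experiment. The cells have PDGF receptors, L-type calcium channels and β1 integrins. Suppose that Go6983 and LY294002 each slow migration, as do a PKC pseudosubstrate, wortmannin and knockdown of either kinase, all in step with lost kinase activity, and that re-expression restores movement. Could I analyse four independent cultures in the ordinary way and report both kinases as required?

Inferring a pathway from inhibitor hits is risky when the compounds overlap in what else they block, because one hidden action can then be counted as several requirements. Go6983 and LY294002 both reportedly affect L-type channels, which may explain why they stop bone cells elongating when other inhibitors of those kinases don't.

That explanation needs the effect to belong to the particular drugs. In your scenario it follows the kinases, however you disable them. A drug's action on channels cannot explain slow migration in knockdown cells that never receive it, or their recovery on re-expression.

So yes, use the ordinary analysis. Average the wells within each culture, compare each treatment with its matched control across the four cultures, and report both kinases as required for normal migration.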